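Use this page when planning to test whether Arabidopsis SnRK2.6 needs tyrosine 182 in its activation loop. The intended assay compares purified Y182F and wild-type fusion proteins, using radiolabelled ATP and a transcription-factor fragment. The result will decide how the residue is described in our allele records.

1. Prepare sequence-verified mutant, wild-type and kinase-dead proteins with both MBP and GST. Unlike wild type, Y182F can appear active with MBP and nearly dead with GST, though the tag may not be why.
2. Run equimolar time courses on one gel and repeat with fresh preparations, to control loading and batch differences.
3. Report (mutant − dead)/(wild type − dead) for each tag from linear rates, because endpoints can hide defects.
4. Require plant rescue before recording "dispensable". Y182F fails to correct the null's rapid water loss, so enter it as impaired.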